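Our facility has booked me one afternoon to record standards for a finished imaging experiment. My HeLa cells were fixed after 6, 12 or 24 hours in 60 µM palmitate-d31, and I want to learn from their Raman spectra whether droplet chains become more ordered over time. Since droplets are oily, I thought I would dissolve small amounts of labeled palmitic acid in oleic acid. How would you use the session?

Spend it on phospholipids. By 24 hours, your droplets may look like almost pure DPPC-d62. Oily standards cannot supply that ordered band, and adding more palmitic acid does not rescue the match.

Bring dried spots containing 0 to 8 parts DOPC per part DPPC-d62, in half-part increments, and verify that each is uniform. This series should span nearly your whole time course. Interpolate its C–D spectra, fit every droplet with background and baseline terms, and plot the fitted ratio against time. Falling values mean increasing order. Flag peaks below the zero standard's wavenumber as beyond calibration.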